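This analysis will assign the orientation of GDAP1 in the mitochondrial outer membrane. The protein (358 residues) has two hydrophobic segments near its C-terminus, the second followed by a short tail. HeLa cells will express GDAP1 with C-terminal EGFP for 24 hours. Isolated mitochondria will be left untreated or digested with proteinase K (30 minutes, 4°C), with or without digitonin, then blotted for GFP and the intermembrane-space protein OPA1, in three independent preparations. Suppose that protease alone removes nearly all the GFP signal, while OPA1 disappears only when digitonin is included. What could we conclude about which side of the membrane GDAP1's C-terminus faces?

Proteinase K digests whatever is exposed on the cytosolic face of intact mitochondria. Survival of OPA1 until digitonin is added shows that the outer membrane was sealed, so loss of the GFP signal would place the tag outside. Extending that to GDAP1 requires the fusion to insert as the native protein does.

That assumption is weak here. A hydrophobic segment followed by a short C-terminal tail is the layout of a tail-anchored protein. Such proteins insert after translation, and the tail can cross the membrane because it is short. EGFP adds about 240 residues that fold into a stable barrel, exactly at the end that would have to cross. The fusion could therefore bind mitochondria through its hydrophobic segments while its C-terminus remains stranded in the cytosol. We would then see the same digestion pattern whether the native tail faces inward or outward. Neither the OPA1 control nor three preparations would expose this error.

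The result will therefore be read as showing only that EGFP on this fusion faces the cytosol. It will not establish a cytosolic native C-terminus or a two-pass hairpin. To assign the orientation, we will repeat the digestion on untagged GDAP1 with an antibody to the tail, or use a very short epitope after checking targeting and carbonate-resistant insertion. A small protected C-terminal fragment that disappears with detergent would place the tail in the intermembrane space.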